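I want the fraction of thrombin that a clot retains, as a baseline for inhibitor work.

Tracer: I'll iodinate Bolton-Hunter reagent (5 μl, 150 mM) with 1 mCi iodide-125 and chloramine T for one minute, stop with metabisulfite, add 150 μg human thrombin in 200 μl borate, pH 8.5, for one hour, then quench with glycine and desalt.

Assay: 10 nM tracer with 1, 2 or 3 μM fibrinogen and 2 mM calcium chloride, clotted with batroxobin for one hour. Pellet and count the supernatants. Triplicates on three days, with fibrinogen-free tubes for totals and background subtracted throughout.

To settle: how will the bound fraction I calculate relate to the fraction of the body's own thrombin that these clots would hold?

The detail that stands out is the reagent excess. You have 750 nmol of Bolton-Hunter reagent for about 4 nmol of thrombin, roughly 180-fold. One mCi supplies only about 0.5 nmol of iodine, so nearly all the reagent is unlabelled, but it still acylates lysines.

Does that matter for binding? Thrombin holds fibrin through lysine-rich exosite I, and binds the γ′ chain through the similarly basic exosite II. Acylation removes positive charge and adds bulk. Hydrolysis will consume some ester, but starting at roughly 3.5 mM at pH 8.5 should still modify several lysines per molecule. The most heavily modified molecules also carry the most counts.

Your bound fraction will therefore probably underestimate native thrombin retention, perhaps severely. Batroxobin will make normal-looking clots regardless, and neither replicates nor fibrinogen-free totals will reveal the damage.

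Relabel at about one incorporated group per thrombin or fewer. Before using the tracer as a baseline, check that its retention matches that of unlabelled thrombin in identical clots, measured by supernatant immunoassay.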